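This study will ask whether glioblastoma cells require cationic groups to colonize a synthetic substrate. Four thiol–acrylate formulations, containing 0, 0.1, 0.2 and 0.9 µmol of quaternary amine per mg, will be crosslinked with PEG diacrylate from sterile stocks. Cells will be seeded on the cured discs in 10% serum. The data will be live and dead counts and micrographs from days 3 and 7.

The primary outcome will be the day 7 gap in live counts between the most charged and the neutral discs, estimated under two preparations. Rinsed discs alone would make charge appear necessary. For reasons not yet known, dialysis followed by ethanol lifts neutral gels roughly tenfold and leaves live counts on highly charged gels unchanged, closing the gap. That is established for a single line, and this design will check ours.

Each of the four formulations will therefore have a rinse-only arm and an arm dialyzed in water for several days, then held in 70% ethanol for 1 hour. Both arms will be washed three times in PBS, equilibrated in medium for 1 hour at 37°C, and seeded in one session with plastic controls. The arms will not be pooled. Dead counts and cell shape will be secondary outcomes.

A gap in both arms will be reported as surviving treatment, with no claim that residues are absent. If neutral discs catch up, we will conclude that colonization of treated gels does not require charge and compare formulations in the treated arm.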